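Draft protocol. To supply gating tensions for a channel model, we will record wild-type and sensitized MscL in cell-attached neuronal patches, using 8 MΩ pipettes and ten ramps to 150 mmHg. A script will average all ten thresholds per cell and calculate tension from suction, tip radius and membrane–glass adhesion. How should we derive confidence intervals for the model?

Comments. Averaging assumes that successive loadings sample one state. If a support yields along the way, the mean blends shielded and exposed states, and no interval corrects that bias.

Here early ramps often give partial responses with similar thresholds across variants, probably through cytoskeletal resistance. The mutation's effect appears only in later, full responses. Pooling would overstate the mutant's gating tension and shrink the modelled difference.

1. Reject sweeps that don't return to baseline.
2. Blind to variant and pressure, classify the rest as partial (small bursts) or full (larger, quieter, sharply closing).
3. Average each class separately per patch, reporting partial thresholds and unconverted patches.
4. Check full thresholds against excised patches, which should agree.
5. Convert only full thresholds to tension, and calculate intervals across cells.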